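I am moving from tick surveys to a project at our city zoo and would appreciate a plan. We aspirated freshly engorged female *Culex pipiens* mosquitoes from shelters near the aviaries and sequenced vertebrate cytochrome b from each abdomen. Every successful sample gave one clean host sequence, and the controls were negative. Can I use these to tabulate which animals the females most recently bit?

The natural first move is to call each sequence the latest meal, and you should do so. In questing adult ticks, larval host DNA can persist through two molts, leaving even a single detection ambiguous. Reports differ on its frequency, so check that with ticks of known feeding history if you return to them. Mosquito larvae take no blood, however, and your females contain fresh meals. Assign each female her detected host, divide each host's count by all identified meals, and report those shares.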